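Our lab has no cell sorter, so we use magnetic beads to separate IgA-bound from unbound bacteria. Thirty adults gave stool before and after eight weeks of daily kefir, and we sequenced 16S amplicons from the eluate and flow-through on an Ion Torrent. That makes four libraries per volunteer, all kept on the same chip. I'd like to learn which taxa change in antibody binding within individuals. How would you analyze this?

Most people would rarefy all four libraries equally and run a paired test on the IgA Index. However, pairing only cancels what stays constant within a volunteer. The balance of raw reads between eluate and flow-through can change between visits, and its influence can outlast rarefaction and resemble a response to kefir.

For each visit, first note rel_depth = log2(eluate reads / flow-through reads). Draw a line connecting each volunteer's two values. If nearly everyone shifts by a similar amount, visit and depth cannot be disentangled, and you should resequence to matching depths.

Then rarefy, filter scarce taxa, and score the rest as −(log pos − log neg) / (log pos + log neg), where pos and neg are the bound and unbound relative abundances with a pseudocount added. Fit index ~ visit + rel_depth + chip with a random intercept for volunteer. Test the rel_depth coefficient, since its importance on your platform is uncertain.

Control false discoveries, bootstrap whole volunteers, and show the visit effect before and after adjustment. Compare the read ratios with bacterial yields from the beads as well, because altered coating could itself move them.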